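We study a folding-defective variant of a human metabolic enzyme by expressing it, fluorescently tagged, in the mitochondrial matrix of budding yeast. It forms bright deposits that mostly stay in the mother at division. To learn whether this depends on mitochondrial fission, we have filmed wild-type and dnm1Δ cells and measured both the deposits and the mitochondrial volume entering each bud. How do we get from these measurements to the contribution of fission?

Start with how a bud acquires a deposit. If a mother has n deposits, each passed on independently with probability p, the chance of inheriting any is P = 1 − (1 − p)ⁿ. Fission followed by fusion appears to gather deposits, lowering n. Losing fission should therefore raise P, provided nothing else changes.

In dnm1Δ, however, fusion continues and builds nets. Nets concentrate matrix aggregates, lowering n by another route, so P can match or fall below the wild-type value even if fission normally helps. Dividing by inherited volume assumes that p follows the bud's share of mitochondria, which fails when deposits collect in nets.

The test therefore needs cells that lack fission but remain tubular, and the steps follow from this.

1. Make dnm1Δ fzo1Δ the main comparison with wild type, keeping dnm1Δ as a shape control. Delete DNM1 first, since losing fusion first causes fragmentation and mitochondrial DNA loss.
2. Deposits might still meet through the matrix, so add dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous.
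3. Integrate an inducible reporter last. Image a mitochondrial marker every ten seconds to verify tubules and absent fission.
4. Induce for about 90 minutes so that n starts high enough to fall. Follow cells for at least 90 more, recording number, mean distance from the centroid, and location in nets or tubules.
5. Estimate P from 150–300 cells per strain, also comparing at equal starting n.
6. Calculate the diffusive encounter time, t = x²/(2D), from spacing x and diffusion coefficient D relative to the mitochondrion. Much faster clustering argues against diffusion alone.

Slower clustering and higher P in the tubular mutants support a role for remodeling. They cannot single out fission, because fusion is also absent, and Mgm1 additionally shapes cristae. The reasoning rests on one model protein in one background, so check whether your enzyme also collects in nets.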